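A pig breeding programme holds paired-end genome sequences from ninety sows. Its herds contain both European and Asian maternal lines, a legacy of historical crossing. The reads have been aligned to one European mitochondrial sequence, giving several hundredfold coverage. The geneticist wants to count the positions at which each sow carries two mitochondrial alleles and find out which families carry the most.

Realign each sow to a reference from her own maternal lineage before counting anything. The reason follows from how a pileup forms.

Suppose a position receives M mitochondrial reads and N reads from nuclear copies carrying another base. If proportions p and q survive alignment and filtering, the nuclear allele's share is f = qN/(pM + qN).

Where a sow differs sharply from the reference, p may fall while q holds. Taking q = 1 and M = 50N for illustration, f is about 2% at p = 1 but 17% at p = 0.1, which passes a 15% cutoff. Deeper sequencing scales M and N together and leaves f unchanged. Strict mapping quality cannot restore lost reads. Expect the Asian lines to score too high.

To raise p, assign lineages from a coding-region tree, select a complete sequence near each lineage's root, and remap. Only then filter and rank families.

This mechanism is plausible but untested. Measure the bias itself by mapping all sows to both references and seeing whether each lineage has fewer calls on its own.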